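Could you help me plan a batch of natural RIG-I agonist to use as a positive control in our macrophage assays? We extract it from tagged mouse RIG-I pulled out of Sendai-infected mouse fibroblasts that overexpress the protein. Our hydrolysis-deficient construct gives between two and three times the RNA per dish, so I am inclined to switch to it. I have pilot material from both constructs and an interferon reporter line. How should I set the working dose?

A dose scaled up two- or threefold from the yields could leave you with a positive control that does nothing. RIG-I that cannot hydrolyze ATP appears to be monopolized by host RNA, so it collects little viral agonist. Stay with wild type unless your pilot shows otherwise. This expectation comes from overexpressed human protein and needs checking in mouse cells.

First, transfect about 250 ng of each pilot preparation per well in 24-well format. Include serial dilutions of the wild-type material and an irrelevant-protein pulldown from infected cells.

Next, subtract background and use the curve to find the mutant's relative potency per mass. Multiply by its relative RNA yield per recovered protein. A result near one would justify simply raising the dose. I expect a much lower value, possibly just an upper bound.

If so, look for a raised 28S:18S ratio relative to input, measure viral RNA in inputs and eluates to distinguish reduced infection from reduced capture, and mix the preparations to exclude inhibition. Finally, titrate the wild-type batch on your macrophages to choose the working dose.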